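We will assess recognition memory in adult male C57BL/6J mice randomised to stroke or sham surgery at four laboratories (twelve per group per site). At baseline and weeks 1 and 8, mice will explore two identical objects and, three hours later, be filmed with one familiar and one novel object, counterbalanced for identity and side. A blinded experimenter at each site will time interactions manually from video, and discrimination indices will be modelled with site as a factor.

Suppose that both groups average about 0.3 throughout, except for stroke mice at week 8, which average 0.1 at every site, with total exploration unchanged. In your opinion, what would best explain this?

Let's follow the mouse. It inspects two objects, waits three hours, then favours the newcomer if it remembers the old one. On the usual index, 0.3 means a 65:35 split and 0.1 means 55:45.

Could our stopwatches create that difference? Over roughly 30 seconds of exploration, we'd have to shift three seconds consistently towards the familiar object, only in stroke mice, only at week 8, and with four blinded scorers. Reaction delays affect both objects, and scoring habits affect both groups, so that is very unlikely.

Could the mouse be bored by its third test, or too impaired to investigate? Shams have the same history and still reach 0.3, while unchanged exploration argues against apathy or motor limitation. Sensory loss or neglect should have been evident at week 1, and counterbalancing protects us against a simple side preference.

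Our best explanation is a real, delayed impairment of recognition memory after stroke, reproduced across sites. By week 8, the mice explore normally but encode or retain the object less well over three hours. Secondary degeneration or chronic inflammation in connected regions could produce that timing, although we would need tissue evidence to identify the mechanism.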